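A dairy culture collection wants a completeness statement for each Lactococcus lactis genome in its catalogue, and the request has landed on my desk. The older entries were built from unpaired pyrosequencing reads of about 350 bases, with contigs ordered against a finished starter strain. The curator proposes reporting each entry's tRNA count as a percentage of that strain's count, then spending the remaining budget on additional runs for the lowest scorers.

This percentage would largely reflect how the tRNA genes are arranged. Where they sit in repeats that 350 bases cannot bridge, contigs break and the whole group may be left out, although the cells still carry it. Further runs of the same kind would hit the same breaks.

I need a denominator that a good draft can reach. Starting with my predictor's count for the finished strain, I will remove all tRNAs in rRNA operons and all those in repetitive tandem arrays around a read long or longer. Removing just the extra copies would leave too many.

I have no established figure for Lactococcus, and some of these genes will survive, so I will compare my exclusions with real contig boundaries. The final benchmark will be the median of several reliable entries processed alike, labelled as a count from ordered sequence. For entries well below it, I will use alignment to look for isolated tRNAs missing from unique DNA. If the curator wants complete sets, the money should buy reads that span the repeats.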